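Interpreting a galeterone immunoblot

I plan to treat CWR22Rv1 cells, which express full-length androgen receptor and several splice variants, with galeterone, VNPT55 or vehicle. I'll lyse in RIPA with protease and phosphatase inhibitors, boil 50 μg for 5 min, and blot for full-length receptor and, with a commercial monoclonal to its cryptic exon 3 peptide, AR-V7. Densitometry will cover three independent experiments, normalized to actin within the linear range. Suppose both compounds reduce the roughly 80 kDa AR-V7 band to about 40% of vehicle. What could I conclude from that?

The first question is whether the band really represents AR-V7. CWR22Rv1 cells contain several truncated receptor variants of similar size, and proteolysis of the full-length receptor can produce fragments in the same region. An N-terminal antibody would pool these species. This monoclonal, however, recognizes the peptide encoded by cryptic exon 3, which full-length receptor and its fragments lack. AR-V9 transcripts can carry that exon's sequence, but it lies beyond their stop codon, so the protein lacks the epitope. An unrelated cross-reacting protein would have to supply much of the 80 kDa signal and also respond to both compounds, which is unlikely in a line with abundant AR-V7.

The second question is whether the decrease could reflect sample handling or general cell loss. RIPA ordinarily extracts this receptor well, protease inhibitors limit breakdown after lysis, and boiling is appropriate for a soluble protein. Equal protein loading and actin normalization within the linear range account for differences in cell number. An artefact would need to remove more than half of the AR-V7 selectively from treated samples, and nothing described suggests that. Severe toxicity could contribute to a real decrease, but that would affect its explanation without invalidating the measurement.

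The supported conclusion is that galeterone and VNPT55 each lower AR-V7 protein by about 60% in CWR22Rv1 cells at the dose and time tested. If the full-length band also falls, both forms are depleted. The blot does not distinguish faster degradation from reduced transcription, splicing or translation, nor does it show direct binding to AR-V7, which lacks the ligand-binding domain. Similar depletion under one condition also does not establish equal potency. A claim of degradation would need further evidence, such as AR-V7 mRNA measurements, a cycloheximide chase and rescue by proteasome inhibition.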